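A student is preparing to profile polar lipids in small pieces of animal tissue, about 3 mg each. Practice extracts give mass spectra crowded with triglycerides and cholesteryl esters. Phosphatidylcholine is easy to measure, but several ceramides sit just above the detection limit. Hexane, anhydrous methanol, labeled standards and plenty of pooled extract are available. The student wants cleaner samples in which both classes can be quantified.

**1. Most people would first shake the extract with hexane and 95% methanol. Why is that a poor choice here?**

It assumes that ceramides stay with the phospholipids, when they actually behave more like cholesterol. In one partition with two volumes of hexane, 5% water costs more than half of the ceramide signal obtainable with anhydrous methanol. Shorter chains cannot be counted on to escape. Phosphatidylcholine remains in the methanol, so its strong peaks give no warning.

**2. What should the student do instead?**

The student should use methanol containing 2% water by volume, measured carefully. This sacrifices roughly a quarter of the ceramide signal but removes most of the triglycerides and cholesteryl esters that anhydrous methanol would carry over. Phospholipids and hexosylceramides are retained.

Class-matched standards, including a deuterated ceramide, go in before extraction. Each dried extract receives 2 mL of hexane and 1 mL of the methanol mixture, followed by three 30-second vortexes and five minutes of centrifugation. The upper layer is set aside, and the lower one is dried under nitrogen at 30°C. The residue is reconstituted at a higher concentration than the crude extract allowed, which can improve detection despite the loss. Standards correct the calculated amounts but cannot rescue an undetectable peak.

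**3. How can the student tell whether this suits the tissue?**

These estimates have a narrow basis, so the student should partition pooled extract in triplicate at 0%, 2% and 5% water. For each class, the methanol share is f = M/(M + H), where M and H are the amounts in methanol and hexane, corrected for dilution and response. The standards should track the endogenous lipids, and the best setting is the driest that removes enough triglyceride. If ceramides remain too weak, the hexane can be back-extracted with fresh methanol phase, with fat carryover checked again.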